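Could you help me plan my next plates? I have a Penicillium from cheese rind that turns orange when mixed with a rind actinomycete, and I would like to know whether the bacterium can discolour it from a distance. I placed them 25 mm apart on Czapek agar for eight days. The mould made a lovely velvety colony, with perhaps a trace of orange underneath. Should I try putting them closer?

Leave all carbon and nitrogen sources out of the bulk agar, so that your mould spreads thinly. Cut two 15 mm wells, fill one with Czapek agar and the other with your bacterial medium, and inoculate each partner on its own plug. Watch the facing hyphae for orange before contact.

A velvety colony may barely respond even at closer range, perhaps because each cell gets too little inducer. This advice comes from a single, different pairing, so also plate your mould alone to confirm that it spreads and stays pale when starved.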